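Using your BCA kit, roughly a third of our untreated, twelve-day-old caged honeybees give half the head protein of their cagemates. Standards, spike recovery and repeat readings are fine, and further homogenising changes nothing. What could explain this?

My best bet is that the difference is real, and the low bees have become forager-like early, with shrunken hypopharyngeal glands. These glands supply much of the soluble head protein and are near their peak in twelve-day-old nurses. Even in dark cages, bees of one age can split into nurse-like and forager-like states by day eight. Unequal pollen intake can also leave glands small.

The quickest test is to dissect about 20 heads from the same cages in saline and measure ten acini per bee. Look for a similar split between plump, milky glands and thin, translucent ones. Homogenise each head with its glands and dissection saline in a fixed volume, then assay it. If small glands go with low protein, you have your explanation. Keep the abdomens, as little pollen in the gut fits either poor feeding or a forager-like state. To separate these, compare their cuticular hydrocarbons with those of hive nurses and foragers by GC-MS.

To narrow the spread, cage bees within 24 hours of emergence and immediately offer fresh-frozen pollen paste or bee bread, using two feeders per 30 bees and replacing it daily. Record the source colony too, since a split in mixed cages may follow origin.

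If the low bees have fed well, consider infection, particularly Nosema, which shrinks the glands. Check gut homogenates from low and high bees for spores at 400×. If spores track low protein, restart with clean cages, irradiated pollen and another colony.

If the glands look alike, the high readings may be inflated by syrup or regurgitated food. Glucose and fructose react in the BCA assay, and this added signal can leave spike recovery looking normal. Reassay a few high and low extracts after acetone precipitation, or by Bradford if your buffer is compatible. If the gap closes, rinse and blot future heads and keep the method that worked.

Keep the low bees in your analysis, because forager-like bees appear even with good feeding. Their share varies among cages and can mimic a treatment effect. Sample about ten bees from each of at least four cages per treatment, and treat the cage as the replicate.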